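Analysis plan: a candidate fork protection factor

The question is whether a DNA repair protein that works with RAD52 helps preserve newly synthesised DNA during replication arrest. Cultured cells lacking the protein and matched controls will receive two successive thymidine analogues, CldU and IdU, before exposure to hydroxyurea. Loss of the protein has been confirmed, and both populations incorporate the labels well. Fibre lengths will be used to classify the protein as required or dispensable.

Classification will require fibres prepared both with and without S1 nuclease. Direct spreading registers a loss only where both labelled strands are gone, so it could wrongly class the protein as dispensable.

Each population will be arrested with and without 50 µM mirin, for a period that produces no breaks in neutral comet assays. Unarrested cultures will provide baselines. Cells will be permeabilised, exposed to S1 at 20 U/mL or to buffer for 30 minutes at 37°C, and spread. IdU lengths in dual-labelled fibres will be compared within each digestion condition.

Mirin-sensitive shortening in both preparations will indicate conventional degradation. If it appears only after S1, it will support degradation that spares one strand. To distinguish this from cutting at daughter-strand gaps, we will also require increased non-denaturing staining of nascent IdU that mirin suppresses. Forks will be described as protected only if digested tracts also keep their length.

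The precedent for concealed degradation rests on limited work with RAD52, so independent replicates will determine whether it applies to this protein.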